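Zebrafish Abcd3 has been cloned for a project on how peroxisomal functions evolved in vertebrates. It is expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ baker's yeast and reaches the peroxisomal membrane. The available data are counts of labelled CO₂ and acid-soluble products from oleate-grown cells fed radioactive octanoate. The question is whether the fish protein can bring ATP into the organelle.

Replace the oleate medium with 2% ethanol medium free of fatty acids and Tween 80, including for the vector control. The reason follows from the counts. Labelled products require activated octanoate, and activation requires imported ATP. Oleate supplies oleoyl-CoA, which apparently competes with ATP at human ABCD3. Low counts could thus mean either an incapable transporter or a busy one. Ethanol avoids that competitor while sustaining adequate β-oxidation, so calculate total labelled products/(time × cells) and subtract the vector rate. Applying this to fish is an extrapolation, which you can test by adding oleate back.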